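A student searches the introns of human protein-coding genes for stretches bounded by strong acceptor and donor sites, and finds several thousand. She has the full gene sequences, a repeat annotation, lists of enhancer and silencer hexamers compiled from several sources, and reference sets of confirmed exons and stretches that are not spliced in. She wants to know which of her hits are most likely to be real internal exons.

**Question 1. Silencers cover 10% of each of two hits. They cover 20% of the introns beside the first and 10% beside the second. Which hit is more promising?**

The first is more promising. Real exons tend to be poorer in silencers and richer in enhancers than their surroundings, while most pseudo-exons blend in. Counting only inside the hits produces a tie and discards this evidence. The loss is greatest for silencers.

**Question 2. How should she turn that comparison into a score?**

She should follow these steps for each motif list.

1. Take the hit's sense strand and remove its first and last 3 nucleotides.
2. Skip the 20 intronic nucleotides before it and the 6 after it, where splice signals bias composition, and take the next 100 on each side.
3. Flag hits under 46 nucleotides or introns under 126, where reliability is unknown.
4. Scan each piece separately and mark all positions within a match, counting overlaps once.
5. Divide marked positions by total positions to obtain De for the hit and Di for both flanks together.
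6. Calculate (De − Di) / max(De, Di), assigning zero if both are zero.

The first hit scores (0.10 − 0.20) / 0.20 = −0.5, and the second scores zero. Negative silencer scores and positive enhancer scores favor an exon.

**Question 3. How should she check and use the scores?**

Her confirmed exons should average roughly +0.25 for enhancers and −0.4 for silencers, with repeat-free pseudo-exons near zero. She should tune cutoffs by cross-validation, starting around +0.14 and −0.22, and expect to misclassify roughly three in ten in a balanced set. Hits overlapping antisense Alu elements need Alu pseudo-exons as their reference, since even unspliced copies have exon-like silencer scores. Young or rarely included exons may score weakly, and terminal exons or those with variable boundaries need another approach.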